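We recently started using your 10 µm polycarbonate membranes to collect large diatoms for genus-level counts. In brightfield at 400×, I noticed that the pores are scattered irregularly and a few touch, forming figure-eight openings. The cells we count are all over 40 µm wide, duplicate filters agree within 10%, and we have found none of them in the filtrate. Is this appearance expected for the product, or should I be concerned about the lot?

That appearance is expected, and nothing you describe suggests a bad lot. Polycarbonate membranes are track-etched: ions pass through the film at random positions, and each track is then etched into a pore. The spacing is therefore irregular, and neighbouring pores occasionally merge into figure eights.

Two merged 10 µm pores make an opening no more than about 20 µm long and still about 10 µm wide, far too small for cells over 40 µm across. Your agreeing duplicates and the absence of those cells in the filtrate both support good retention, so carry on using the membranes as you are.

If the pore outlines are distracting while you count, open the condenser diaphragm a little to soften them.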